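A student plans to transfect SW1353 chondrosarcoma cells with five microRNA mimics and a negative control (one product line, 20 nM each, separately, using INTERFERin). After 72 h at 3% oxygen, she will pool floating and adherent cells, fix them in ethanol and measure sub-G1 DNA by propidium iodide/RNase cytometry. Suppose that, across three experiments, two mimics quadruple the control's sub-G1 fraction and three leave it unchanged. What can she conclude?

Let's start with what the cytometer sees. Ethanol permeabilizes the cells, small DNA fragments leak out, and after RNase treatment propidium iodide reports the DNA left behind. A sub-G1 event is therefore a particle with less stainable DNA than a G1 cell. Apoptosis produces these readily, and by pooling the floaters we keep dying cells that would otherwise be discarded.

Now suppose the mimics did nothing. Could INTERFERin, the RNA load or 72 hours at 3% oxygen give us this result? They could raise the background, but the control shares all three, so we would expect six similar readings. We also have three mimics from the same product line, at the same dose, sitting at baseline. General transfection stress cannot reasonably explain a repeated fourfold rise with just two sequences.

What else lands below G1? Debris can, and one dying cell can break into several counted particles. Growth arrest could also enlarge the fraction by leaving fewer intact cells against the same amount of debris. But arrest alone would require roughly fourfold fewer cells with no reduction in debris, which is a demanding explanation. With ordinary, consistent gating, these effects are more likely to alter the size of the increase than to create it. In the other direction, death without fragmentation, or DNA loss from G2 cells, can escape the sub-G1 gate.

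So she can conclude that two mimics reproducibly increase sub-G1 DNA in SW1353 cells under these conditions, indicating cell death consistent with apoptosis. The other three show no detectable effect on this readout at this dose and time. We would not translate the result into exactly four times as many dead cells, or into a role for the endogenous microRNAs. Caspase-3 or PARP cleavage would let her call the death apoptotic more firmly.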